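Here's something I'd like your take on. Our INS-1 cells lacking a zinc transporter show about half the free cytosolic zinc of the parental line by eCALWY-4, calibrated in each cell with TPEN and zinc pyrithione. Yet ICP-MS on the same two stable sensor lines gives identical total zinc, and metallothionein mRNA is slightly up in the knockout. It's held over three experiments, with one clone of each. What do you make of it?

My best bet is a clonal difference until a rescue shows otherwise, although the measurements are quite compatible. Free cytosolic zinc is around a nanomolar or less, while total zinc is hundreds of micromolar, so ICP-MS would never register that change directly. The odd result is metallothionein, which should fall when free zinc falls.

1. The clones may differ independently of the knockout. INS-1 cells are heterogeneous, and a clone with more metallothionein could handle zinc differently. Three experiments on one pair cannot exclude that. Test three independent knockout and control clones, or edited pools.

2. The sensor may read differently in the two lines. Calibration corrects for dynamic range, but not for incomplete endpoints, buffering by the sensor or pH effects on affinity. Halving the estimate only takes a change in occupancy from 50% to 33%. Compare cells of matched brightness and make sure both treatments reach plateaus.

3. Zinc may really be redistributed. Losing a ZIP that releases zinc from an organelle could lower cytosolic zinc without changing the total. Losing a ZnT would more simply raise it, although ZnT8 loss can lower cytosolic zinc in beta cells. An organelle-targeted sensor would test this.

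4. The metallothionein rise may reflect stress or normalization. Recheck Mt1a and Mt2a against two reference genes, alongside Slc30a1, another MTF-1 target. Include sensor-free parental and knockout cells if you have them, on the small chance that zinc binding by the sensor disturbs the two lines differently.

Start with your existing traces, plotting occupancy against sensor brightness and comparing raw endpoint ratios. If both lines fall on one brightness trend, suspect the sensor.

Then re-express the transporter at modest levels, with a transport-dead control, and knock it down in the parental sensor line for 48 to 72 hours. Use one serum lot, since serum supplies most of the zinc. If knockdown reproduces the drop and only active transporter rescues it, I would believe it, especially if a second sensor such as ZapCY2 agrees. If neither works despite verified expression changes, move to fresh clones.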